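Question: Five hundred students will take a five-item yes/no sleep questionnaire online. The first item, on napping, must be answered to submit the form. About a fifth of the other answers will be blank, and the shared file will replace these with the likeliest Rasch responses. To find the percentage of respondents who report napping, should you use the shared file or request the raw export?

Model answer: The shared file mixes observations with best guesses, which are more regular than real outcomes because they never go against the odds. In a Rasch validation, that can make Q1 reject a true model much of the time, even after refitting, so such a test is better run on observed answers.

The distortion can reach a result only through the filled cells, though. This percentage uses a single column and no fitted model, and because the item is compulsory, that column is identical in both files. Whatever the filling does to the scale's apparent fit, it cannot change this count. Use the shared file, divide the number answering yes to napping by the number of respondents, and multiply by 100.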